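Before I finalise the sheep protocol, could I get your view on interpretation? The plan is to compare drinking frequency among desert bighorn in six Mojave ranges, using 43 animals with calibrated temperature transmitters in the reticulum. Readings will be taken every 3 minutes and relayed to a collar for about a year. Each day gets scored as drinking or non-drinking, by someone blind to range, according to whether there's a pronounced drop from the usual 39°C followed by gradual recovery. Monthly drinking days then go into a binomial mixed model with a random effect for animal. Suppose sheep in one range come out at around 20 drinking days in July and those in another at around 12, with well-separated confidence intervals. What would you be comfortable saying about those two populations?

Water swallowed by an adult sheep passes mostly into the reticulum and rumen, with little bypassing them, so it arrives where the sensor sits. It then mixes and rewarms, and a drink could be lost here if the cooling were too slight or brief. However, desert bighorn typically take litres per summer visit. As a rough estimate, two litres at 28°C mixed into six litres at 39°C gives a drop of nearly 3°C. Recovery takes tens of minutes or longer, spanning many readings.

The trace is then reduced to one score per day, leaving behind volume and number of visits. A missed sip matters only if no other drink registers that day. To turn 20 days into 12, every drink would have to escape detection on 40% of drinking days in one range alone, which is implausible even with fairly warm water. Moisture in forage goes unrecorded, but that is a possible reason for drinking less often and does not corrupt the count.

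It is therefore reasonable to say that sheep in the first range drank on more July days, about two days in three against two in five, or roughly 1.7 times as many. The result does not establish greater water intake, dehydration in either population, or the cause of the difference.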